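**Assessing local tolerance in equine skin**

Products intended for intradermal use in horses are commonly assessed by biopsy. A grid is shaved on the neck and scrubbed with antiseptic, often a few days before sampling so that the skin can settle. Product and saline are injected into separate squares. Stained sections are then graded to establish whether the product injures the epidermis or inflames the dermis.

A hurried report either blames every ulcer on the product or declares it harmless because saline sites look equally bad. Both readings overlook preparation. Shaved and scrubbed skin can remain microscopically ulcerated, with mixed perivascular inflammation, three or four days later despite a normal appearance. Expect this in controls, where it may obscure a real treatment difference.

When the epidermis matters, consider gentle clipping before injection and reserve the razor for immediately before biopsy. This approach has not been validated, and healing time is unknown, so check your protocol with pilot samples.

Prepare every injection site identically, including local anaesthesia. Collect untouched skin and prepared, uninjected skin, and include vehicle-only horses to reveal systemic effects. Grade the epidermis and both dermal layers separately and blind. Supplement grades with calprotectin-positive cell counts, averaged over five random fields per dermal layer, excluding epithelium, and compared within each horse.

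Assign ulceration to the product only where it exceeds the preparation background. A match with ulcerated controls leaves epidermal safety undetermined.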